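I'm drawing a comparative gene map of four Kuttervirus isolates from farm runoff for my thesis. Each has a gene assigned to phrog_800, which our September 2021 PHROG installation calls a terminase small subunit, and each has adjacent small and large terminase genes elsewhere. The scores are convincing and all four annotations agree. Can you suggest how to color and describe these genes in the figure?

The usual approach is to color by database label, but a misnamed family repeats its error in all four genomes. This one is probably wrong: phrog_800 duplicates your small terminase, and in Kuttervirus it has nucleotide metabolism neighbors and resembles deoxynucleoside kinases structurally. Verify those neighbors and search pdb70 for hits with broad coverage, probability above 80% and E-value below 1e-3. If both agree, color it as nucleotide metabolism despite the convincing scores. Write "putative deoxynucleoside kinase", with the former label, release and evidence in the legend. Otherwise, mark it uncertain.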